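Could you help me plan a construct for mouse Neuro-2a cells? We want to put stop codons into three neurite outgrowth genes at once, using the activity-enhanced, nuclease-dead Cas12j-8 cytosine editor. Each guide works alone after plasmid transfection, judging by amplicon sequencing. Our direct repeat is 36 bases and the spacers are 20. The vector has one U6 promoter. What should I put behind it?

Order your three validated spacers, each preceded by its direct repeat, and follow the last with the terminator. Allowing seven bases for initiation and termination, that is 3 × (36 + 20) + 7 = 175 bases before cloning ends.

Leave out tRNAs and ribozymes. They look necessary because purified Cas12j processes arrays with RuvC, which is disabled in your editor. In HEK293T cells, however, the enhanced dead editor works about as well from a plain three-spacer array as from single guides, and editing persists without a 3′ ribozyme.

That evidence is narrow and does not cover mouse cells, so check it in Neuro-2a. Transfect replicates with the array, each guide alone and a mixture of the single-guide plasmids, holding editor and total guide DNA constant. At each target base, divide array editing by control editing.

Keep the array if it matches the mixture within replicate variation. If both trail the singles, suspect guide dose or competition for editor. If only the array trails, try reordering spacers, a terminal repeat or a 3′ ribozyme, and then internal processing elements. None is a proven fix.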